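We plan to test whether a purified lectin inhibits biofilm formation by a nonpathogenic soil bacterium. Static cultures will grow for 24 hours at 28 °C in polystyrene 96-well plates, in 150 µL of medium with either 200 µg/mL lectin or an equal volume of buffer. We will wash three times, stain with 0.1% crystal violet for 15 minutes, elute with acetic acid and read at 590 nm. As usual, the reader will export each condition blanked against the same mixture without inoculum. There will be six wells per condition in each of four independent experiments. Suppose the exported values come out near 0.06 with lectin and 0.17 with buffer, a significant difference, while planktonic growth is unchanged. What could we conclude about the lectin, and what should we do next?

Does a fall from 0.17 to 0.06 mean less biofilm? It might, but the gap is only 0.17 − 0.06 = 0.11, and each value has had a different blank subtracted.

Could it be killing, chance or erratic washing? Unchanged planktonic growth argues against toxicity, and a significant difference across four independent experiments makes random losses unlikely.

Could the lectin itself hold enough stain to matter? Each well receives 200 µg/mL × 0.15 mL = 30 µg, and proteins both stick to polystyrene and bind crystal violet. Taking an extinction coefficient near 9 × 10⁷ cm²/mol and a well cross-section of 0.32 cm², the whole gap represents 0.11 × 0.32 ÷ (9 × 10⁷) mol, or about 0.4 nmol of dye. If I assume that 0.5 µg of lectin survives washing and binds 1 nmol per µg, it holds 0.5 × 1 = 0.5 nmol. Severalfold less would be minor, so I can neither establish nor dismiss the effect.

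Wouldn't the matched blank correct for that? It would only if lectin coats sterile and inoculated wells equally. Bacteria might sequester it, degrade it or compete for the plastic. The sterile well could then carry more background, and subtracting it would create apparent inhibition.

What would distinguish these readings? If both blanks are alike, the gap arises in the inoculated wells, supporting reduced attached biomass. If the lectin blank is about 0.11 higher and the inoculated wells are alike, the gap comes entirely from subtraction, and inhibition remains unproven.

For now, I would conclude only that the lectin lowers the blank-corrected signal. My next step would be to retrieve the raw absorbances and compare blanks and inoculated wells separately. I am unsure whether the inhibition will hold up, but confident that this check should precede any new experiment.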